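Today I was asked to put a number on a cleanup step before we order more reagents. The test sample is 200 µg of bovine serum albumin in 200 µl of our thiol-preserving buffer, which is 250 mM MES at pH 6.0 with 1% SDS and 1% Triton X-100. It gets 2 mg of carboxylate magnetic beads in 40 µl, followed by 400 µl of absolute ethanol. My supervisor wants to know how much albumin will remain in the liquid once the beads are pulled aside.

My estimate is under 20 µg, or less than a tenth of the input. This is SP3, and it captures protein efficiently from this buffer as it stands.

I could easily talk myself into a figure several times larger. The beads are negative, SDS makes the protein negative, native albumin tolerates plenty of ethanol, and most protocols ask for pH 7 or above. But my albumin is denatured and will be in about 63% ethanol. The solvent probably loosens the detergent and aggregates the unfolded protein onto the beads, while the concentrated MES screens charge. That mechanism is unproven, but neither native solubility nor repulsion is a good guide to capture.

I will leave the pH alone, mix with beads for five minutes, shake with ethanol for five, and separate for two. The unbound fraction is supernatant concentration times 640 µl, divided by 200 µg, so I expect less than about 0.03 µg/µl. Such a faint signal needs standards containing the same detergents and ethanol. If loss looks well above 10–20%, I will examine assay background, ethanol fraction and bead amount first.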